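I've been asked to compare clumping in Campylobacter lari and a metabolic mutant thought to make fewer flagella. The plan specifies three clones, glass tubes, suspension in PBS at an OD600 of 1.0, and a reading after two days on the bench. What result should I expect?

That gives a weakened strain very easy conditions. If modest activity is enough to finish a job, the finished job tells me little about activity. Yeast with faulty splicing can grow normally on a reporter gene's product because they need so little, until a less efficient reporter exposes them.

Settling could be my equivalent of growth. I suspect both strains will clear, and I'd wrongly record normal flagella.

In C. jejuni, PBS and plain Mueller-Hinton broth can both miss a partial defect that shows in broth with 0.002% Tween-20, possibly because detergent weakens adhesion. Even that gap can fade by 48 hours. I can't assume C. lari behaves alike, so I'll pilot the three media together, include an aflagellate control, and make the fall in OD at 24 hours my endpoint.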